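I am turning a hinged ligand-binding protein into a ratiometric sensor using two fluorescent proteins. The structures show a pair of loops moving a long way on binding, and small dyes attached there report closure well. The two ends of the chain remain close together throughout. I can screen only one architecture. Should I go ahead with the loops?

Those loops have only been shown to tolerate small dyes. Two whole fluorescent proteins there could prevent folding or closure. Your adjacent termini may give more hits, probably because FRET senses fluorophore rotation as well as separation. Keep the binding protein intact, fuse the donor and acceptor to its ends through short linkers, and screen every pairing of native and circularly permuted versions. Keep clones whose two emission peaks reproducibly change in opposite directions with ligand. This preference rests on limited evidence, so return to loop insertions if none responds.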